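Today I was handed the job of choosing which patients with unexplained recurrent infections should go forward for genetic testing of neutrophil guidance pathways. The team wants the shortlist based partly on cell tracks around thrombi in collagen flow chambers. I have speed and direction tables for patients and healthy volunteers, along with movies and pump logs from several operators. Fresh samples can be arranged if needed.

Before ranking anyone, I must read the pump logs. Healthy neutrophils become slow and directionless after a rinse or a halt in flow, so I could mistake handling for an inherited defect.

I will accept only movies taken while whole blood flowed at about 100 s⁻¹ over thrombi that were still enlarging. The others need repeating with directly stained blood, running unbroken through ten minutes of buildup and twenty of imaging. Only when the accompanying volunteers' cells crawl upstream will I treat a patient's lack of direction as a lead.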